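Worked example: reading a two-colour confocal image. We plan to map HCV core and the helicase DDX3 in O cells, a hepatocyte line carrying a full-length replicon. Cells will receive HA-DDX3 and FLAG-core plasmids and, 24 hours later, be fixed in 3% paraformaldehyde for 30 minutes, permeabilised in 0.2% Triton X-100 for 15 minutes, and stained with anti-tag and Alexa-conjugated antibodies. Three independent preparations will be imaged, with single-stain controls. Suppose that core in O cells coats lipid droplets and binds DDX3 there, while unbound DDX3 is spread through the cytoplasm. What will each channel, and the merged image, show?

Let's follow core from the droplet to the image. Paraformaldehyde crosslinks protein but not neutral lipid, so Triton can extract droplet contents and some surface protein. To erase the pattern, it would have to remove most of the core. After 30 minutes of fixation, much of that coat and its bound DDX3 should remain, although some rings may shrink or break.

Could tagging and overexpression create the overlap? They could exaggerate it or add aggregates, but we are given that the proteins bind at droplets, and small tags are unlikely to redirect them. Excess DDX3 should mainly brighten the diffuse pool and reduce contrast.

We should also remember the replicon's untagged core, which anti-FLAG cannot see. It can recruit HA-DDX3, so cells expressing little FLAG-core may show DDX3 rings without a matching signal.

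In doubly transfected cells, we expect the core channel to show cytoplasmic rings, arcs and puncta, often near the nucleus. The DDX3 channel should show those same structures over a diffuse cytoplasmic haze. With core red and DDX3 green, the merge shows yellow rims or spots against green cytoplasm, with dark centres in the larger droplets.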